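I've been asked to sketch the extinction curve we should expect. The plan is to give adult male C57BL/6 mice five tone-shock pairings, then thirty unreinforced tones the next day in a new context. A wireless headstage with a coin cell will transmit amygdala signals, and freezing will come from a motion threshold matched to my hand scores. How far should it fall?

Ordinarily I'd draw a steady decline. But these subjects carry the apparatus, and my readout is an absence of movement. Anything that makes keeping still more comfortable can add to such a readout without touching the state it is meant to reflect.

If the transmitter encourages rest, my curve will level off too high, and I might call that poor extinction. I can't say by how much, as the evidence is only qualitative. Even grown males can lean these devices on the floor or wall, nose down or head askew, probably to relieve the load. I couldn't tell that from freezing any better than the software could.

I'll promise no curve until I know it can be scored. I'll film habituated, unconditioned mice from above and from the side, device on and off, for the full session. Propping or added immobility means lighter hardware and another pilot. If that fails, the curve must come from a separate cohort without headstages.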